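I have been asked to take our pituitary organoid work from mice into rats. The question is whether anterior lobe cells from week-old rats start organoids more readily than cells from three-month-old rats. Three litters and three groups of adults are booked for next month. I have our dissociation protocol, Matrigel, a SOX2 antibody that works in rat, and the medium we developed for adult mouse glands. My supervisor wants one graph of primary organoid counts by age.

The choice that matters most is the medium. In mice, the rich adult recipe holds neonatal cells back so much that the ages can look alike. A much leaner recipe greatly raises neonatal yield without noticeably altering adult yield. If rats behave similarly, our usual bottle would hide the difference I am looking for. The mouse evidence is limited and may not transfer, so I must test it as I go.

I will make the lean version from our supplemented serum-free DMEM/F12 base plus RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin, at our current doses. That means dropping FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.

Each litter or adult group gives one independent preparation, so I have the minimum of three per age. I will divide every preparation between lean and complete medium at 10,000 cells per dome, feed them all together, and count on the same culture day before passaging.

My main comparison will be pups against adults in lean medium, with complete medium shown alongside. A two-way model with preparation as a random effect will test the age-by-medium interaction.

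Pups may simply have more stem cells, so I will stain each starting suspension for SOX2. I will report organoids per cell seeded and organoids ÷ (cells seeded × SOX2-positive fraction).

Before trusting the graph, I need to see pup yield rise while adult yield holds, since losing adult organoids would exaggerate the ratio. The organoids should also be SOX2-positive and hormone-negative.

If rats break this pattern, I will remove factors one at a time and express counts relative to complete medium, watching for gains as well as losses. I will keep those whose removal lowers yield and test that combination at both ages, because two factors can cover for each other.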